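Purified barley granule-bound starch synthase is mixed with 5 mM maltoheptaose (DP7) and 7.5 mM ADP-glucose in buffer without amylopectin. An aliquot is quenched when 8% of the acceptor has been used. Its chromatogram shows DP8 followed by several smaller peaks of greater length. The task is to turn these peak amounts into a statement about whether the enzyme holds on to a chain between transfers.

Repeat the reaction with DP8 or longer, run maltotriose beside it, and judge both against a distributive model built from measured rates. The reason follows from how the peaks form.

A distributive enzyme releases every product, so each length n is made from its predecessor and consumed by further extension:

dc(n)/dt = k(n−1)c(n−1) − k(n)c(n).

Here c is molar concentration and k is the relative rate at subsaturating acceptor. At low conversion x, the average product has existed for half the incubation. If it reacts r times faster than the acceptor, its chance of another extension is about rx/2.

Poisson statistics set r = 1, predicting 4% here. Between DP7 and DP8, however, r is roughly three, giving about 12% without any retention. Starting at or above the jump avoids crossing it, while maltotriose, followed until DP7 accumulates, reveals where behavior changes.

Integrate the equations and compare at equal glucose incorporation, before donor depletion. Since rx/2 vanishes at zero conversion, a positive intercept for the long acceptor's multiply extended fraction supports processivity, although it does not directly demonstrate retention.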